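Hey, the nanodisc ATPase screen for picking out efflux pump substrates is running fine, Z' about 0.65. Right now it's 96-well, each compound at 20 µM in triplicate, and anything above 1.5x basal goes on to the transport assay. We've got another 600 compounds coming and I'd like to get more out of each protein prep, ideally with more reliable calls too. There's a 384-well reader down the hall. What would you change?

I'd move to 384-well and replace the triplicates with single wells at four concentrations, say 0.3, 2, 10 and 50 µM. With a Z' of 0.65, noise is probably costing you less than the single dose is, because stimulation is often bell-shaped and 20 µM can miss both potent and weak substrates. Four 15 µL reactions use 60% less protein than three 50 µL ones at the same disc concentration, and 600 compounds fit on eight plates with 64 control wells each.

Use those wells for basal activity, a reference stimulator, a reference inhibitor, and vanadate or dead-mutant background. Match DMSO throughout at 1% or less, spin and seal the plates, and keep hydrolysis linear. Check that the reader covers your wavelength, then run a control plate and 20 to 30 compounds you've already classified. Go ahead if Z' stays above 0.5 and the calls agree. Try half the disc concentration for twice as long in that pilot too, as it could double your saving.

I'd also replace the fixed 1.5x cutoff and count decreases too. Nanodiscs can raise basal activity enough that the drug-bound cycle is slower than the empty one, so a substrate that stimulates in liposomes can lower the rate in discs, as topotecan can with ABCG2. Call a hit when two adjacent concentrations are more than three robust standard deviations above or below that plate's basal median, and retest strong single-point responses. Confirm hits with eight concentrations in duplicate before transport, adding empty-disc wells with and without a phosphate or ADP spike to catch readout interference.

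How often substrates slow your pump is uncertain, so pull a few compounds that fell below basal on your old plates. Measure their transport directly, since neither a lower rate nor competition with a probe separates substrates from inhibitors.

Some substrates barely change basal activity, so send about 20 negatives through transport to see whether you're missing many. If you are, add a well containing test compound plus a half-maximal dose of your stimulator, which can reveal silent competitors. Pool and freeze single-use disc aliquots if activity survives a test thaw.

If small-volume pipetting spoils Z', go up to 25 µL. Failing that, half-area 96-well plates at three concentrations give you much of the benefit.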